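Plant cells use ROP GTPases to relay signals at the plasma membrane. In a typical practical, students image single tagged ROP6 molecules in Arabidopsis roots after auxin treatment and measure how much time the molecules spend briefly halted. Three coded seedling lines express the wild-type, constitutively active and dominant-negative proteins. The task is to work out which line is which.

Most people first label the least halted line dominant-negative. However, any slow partner can halt a protein, including its activator. In EGF-stimulated animal cells, the activator SOS1 can be trapped about twice as much as the effector BRAF, probably explaining why inactive, SOS1-gripping KRAS S17N can halt more than active KRAS.

Track ROP6's exchange factors and effectors under identical treatment. Predict each variant's trapping by summing, over free and bound states, time share multiplied by trapped fraction. Evidence is mixed across laboratories, so check your assignments with a GTP-loading pull-down.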